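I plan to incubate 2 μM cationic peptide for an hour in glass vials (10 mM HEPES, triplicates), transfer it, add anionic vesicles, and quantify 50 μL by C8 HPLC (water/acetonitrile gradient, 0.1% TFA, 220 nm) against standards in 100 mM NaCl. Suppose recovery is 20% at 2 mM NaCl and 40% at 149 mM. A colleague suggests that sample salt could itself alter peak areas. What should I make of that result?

During the hour in the vial, the cationic peptide repeatedly meets negatively charged glass. At 2 μM there is little enough peptide for the wall to capture most of it. Low salt leaves the attraction strong, whereas 149 mM screens it and supplies competing sodium ions. Bound peptide stays behind at transfer, and vesicles added afterwards protect the remainder from further loss. Tips may take a little on the way, but brief contact should matter less than the hour's incubation.

On injection, the peptide leaves its original salt behind almost immediately. The 50 μL plug is diluted, NaCl passes through near the void, and the peptide is retained on C8. It later reaches the detector in the same acetonitrile and TFA, whatever its starting buffer. Salt would have to change the response twofold to explain the result, whereas a few percent is more plausible for a well-retained peak. The standards' intermediate salt concentration is therefore acceptable, provided they are likewise protected from adsorption.

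The result is best read as a real difference in recovery: about 80% is lost at low salt and 60% at high salt, most likely to the glass. Screening reduces adsorption, but substantial binding persists at physiological ionic strength. The colleague's suggestion is very unlikely to account for the difference.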